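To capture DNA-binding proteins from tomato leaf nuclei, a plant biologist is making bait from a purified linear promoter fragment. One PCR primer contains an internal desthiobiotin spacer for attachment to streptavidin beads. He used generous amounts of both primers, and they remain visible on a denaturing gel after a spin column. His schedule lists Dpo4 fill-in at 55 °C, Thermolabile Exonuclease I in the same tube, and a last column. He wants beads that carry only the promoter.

**1. What else might this schedule put on his beads?**

It might add tagged primer dimers. At the digestion temperature, primers can anneal weakly to each other, and Dpo4 can copy them into duplexes before they are degraded. The exonuclease spares duplexes, and columns may retain them.

**2. How should the schedule change?**

The essential addition is a column directly after fill-in, which strips out polymerase and dNTPs. Dpo4 would survive brief heating. He then restores 1X ThermoPol buffer and digests at 37 °C for 4 minutes with 0.5 µl of exonuclease per 100 µl. He ices the sample while the block heats, inactivates for 1 minute at 80 °C, and column-purifies with two washes into 10 mM Tris-HCl, pH 8.0. His original schedule suits only PCRs that leave no detectable primer.

**3. Does losing the primer band prove the bait is clean?**

No, because becoming dimer also removes primer from that band. Dimer yields have not been established, so he should look for new short products on native and denaturing gels, comparing bait before and after digestion.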